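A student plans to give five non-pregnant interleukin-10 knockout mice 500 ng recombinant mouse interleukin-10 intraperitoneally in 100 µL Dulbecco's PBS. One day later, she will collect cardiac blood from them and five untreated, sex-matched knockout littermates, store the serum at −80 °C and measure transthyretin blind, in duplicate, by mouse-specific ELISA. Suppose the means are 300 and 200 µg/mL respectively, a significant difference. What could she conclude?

Because the controls are untreated, the injection itself could contribute. However, 100 µL of PBS is small beside roughly 4–5 mL of extracellular fluid, is absorbed within hours and would, if anything, dilute serum. Handling raises corticosterone for an hour or two, which is unlikely to sustain a 50% rise the next day. Inflammation from the needle would tend to lower transthyretin, a negative acute-phase protein.

Timing is the other question, since interleukin-10 clears within hours. Still, 500 ng spread through that fluid is at most roughly 100 ng/mL, so even a small fraction would activate receptors, and the downstream effects can outlast it. The rise represents about 100 µg of extra transthyretin in roughly 1 mL of plasma. With a half-life of roughly a day or less, normal turnover is already of that order daily, so the response is substantial but feasible.

She can reasonably conclude that the treatment raised serum transthyretin by about 50% at one day in these knockouts, most likely through interleukin-10. A PBS-injected group would formally confirm that attribution. The result does not distinguish direct action on the liver from relief of inflammation or altered clearance.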